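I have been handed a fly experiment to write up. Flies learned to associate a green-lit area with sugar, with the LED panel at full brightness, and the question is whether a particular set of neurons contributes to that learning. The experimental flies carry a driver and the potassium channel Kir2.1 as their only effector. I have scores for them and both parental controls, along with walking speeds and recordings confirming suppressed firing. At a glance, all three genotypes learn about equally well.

Silenced neurons, full brightness and no phenotype make me wonder whether I need dimmer runs. I would if the light were driving an opsin. In that case brightness sets the dose of the manipulation, and an effect seen at a low dose can be lost at the highest, so even a tight null would need lower intensities with controls at each.

But these flies are silenced by Kir2.1, which is not gated by light. The panel supplies the cue they learn about, and dimming it would not adjust the silencing. There is no optogenetic dose to titrate, so the ordinary comparison is the right one.

I will confirm that the controls learned and that walking speeds are comparable. Next I will subtract each parental mean from the experimental mean and calculate confidence intervals adjusted for the two comparisons, counting each independently trained group as one replicate. If both intervals exclude a deficit large enough to matter, I will write that chronic silencing did not appreciably impair learning in this task, citing the recordings. If they are wide, I will ask for more replicates.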